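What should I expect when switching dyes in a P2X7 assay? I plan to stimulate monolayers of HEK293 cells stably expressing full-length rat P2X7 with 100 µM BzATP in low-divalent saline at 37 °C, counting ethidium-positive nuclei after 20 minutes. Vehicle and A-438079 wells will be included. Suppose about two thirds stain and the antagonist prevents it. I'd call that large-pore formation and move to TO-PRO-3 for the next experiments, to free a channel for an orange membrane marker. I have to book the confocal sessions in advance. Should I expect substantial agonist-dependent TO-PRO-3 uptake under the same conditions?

What would the ethidium result establish? Uptake that needs BzATP and is blocked by A-438079 points firmly to P2X7. Carrying that over requires TO-PRO-3 to enter the same cells and give a visible signal.

Is it too large? Ethidium is a singly charged cation of about 314 daltons. TO-PRO-3 is doubly charged and about 417 daltons without its iodides. So ethidium alone does not prove that it will pass. But YO-PRO-1 is a standard P2X7 uptake dye, and it is a doubly charged cyanine of about 375 daltons. TO-PRO-3 is a somewhat longer relative with a similar narrow shape. I would expect a different uptake rate, but I see no good reason for exclusion.

Does your system make entry marginal? I don't think so. Full-length rat P2X7 supports strong dye uptake in HEK293 cells. BzATP at 100 µM is a strong stimulus for the rat receptor. Low divalents, 37 °C and 20 minutes all favour accumulation.

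Could TO-PRO-3 need another route? It does enter apoptotic cells through pannexin 1, but that does not mean it requires pannexin. P2X7 itself can pass cationic dyes. Cells that were already dying would show in your vehicle and antagonist wells. Prolonged stimulation can damage cells, but that applies to ethidium too and is not introduced by the switch.

Will the microscope see it? TO-PRO-3 becomes bright on binding nucleic acids and suits a 633 or 640 nm laser. It separates well from most orange markers. It bleaches fairly readily, but that matters little for a single endpoint image.

So yes, I expect substantial agonist-dependent TO-PRO-3 uptake that A-438079 prevents, and I am fairly confident. The positive fraction may not be exactly two thirds, because brightness and counting thresholds differ between dyes. Book the confocal sessions and carry over your existing control wells.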